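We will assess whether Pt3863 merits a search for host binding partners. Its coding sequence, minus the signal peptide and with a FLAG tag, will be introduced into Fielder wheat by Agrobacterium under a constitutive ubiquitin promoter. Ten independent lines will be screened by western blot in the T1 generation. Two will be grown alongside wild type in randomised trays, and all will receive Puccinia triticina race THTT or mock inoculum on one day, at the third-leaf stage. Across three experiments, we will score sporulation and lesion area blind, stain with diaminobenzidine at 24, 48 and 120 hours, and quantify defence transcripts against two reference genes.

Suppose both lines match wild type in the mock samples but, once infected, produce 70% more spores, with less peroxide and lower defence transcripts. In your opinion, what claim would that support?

Constitutive expression of a fungal protein can stunt or stress wheat, which could alter rust susceptibility by itself. That explanation predicts differences without infection, however, and both lines match wild type in the mock samples. Agreement between two independent lines also makes an insertion or tissue culture artefact unlikely.

More spores together with less peroxide and lower defence transcripts would therefore support the claim that Pt3863, expressed inside wheat cells, dampens defence responses and increases susceptibility to race THTT. The weaker response is especially persuasive because it occurs despite a more productive infection. Pt3863 would be a good candidate effector, and a search for its host binding partners would be justified.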